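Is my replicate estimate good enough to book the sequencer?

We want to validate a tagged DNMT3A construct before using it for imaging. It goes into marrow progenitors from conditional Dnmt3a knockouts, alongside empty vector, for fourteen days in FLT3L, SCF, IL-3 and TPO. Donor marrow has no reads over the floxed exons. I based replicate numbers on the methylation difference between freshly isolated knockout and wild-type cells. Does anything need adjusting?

Book the run with the numbers you have. Extra replicates become necessary when the starting cells keep some working DNMT3A, as in Dnmt3b knockouts or R878H/+ mice. Their empty-vector cultures recover methylation on their own, narrowing the difference available to detect. Your exon coverage indicates complete Dnmt3a deletion, so the enzyme behind that recovery is missing and your controls should remain close to freshly isolated knockout cells. The fresh difference is therefore a sound effect size for full rescue. Test the tagged construct against its same-day empty-vector control as planned.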